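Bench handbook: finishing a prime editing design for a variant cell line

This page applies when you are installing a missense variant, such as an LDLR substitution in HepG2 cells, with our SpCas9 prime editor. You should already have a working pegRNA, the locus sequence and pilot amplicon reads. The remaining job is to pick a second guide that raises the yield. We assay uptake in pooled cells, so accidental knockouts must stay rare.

1. Scan the edited sequence for both NGG and NAG PAMs, opposite the pegRNA protospacer strand. NAG is weak but can suffice, and roughly doubles your options.
2. First order guides whose PAM the edit creates or whose 20-base protospacer it changes. These PE3b guides mostly nick after editing, limiting indels.
3. Sequence replicates beside untreated and pegRNA-only wells. Demand increased editing, because NAG guides are little tested and inactive ones also look clean.
4. Keep NGG guides 40–100 bases away as fallbacks, since they also nick unedited DNA.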